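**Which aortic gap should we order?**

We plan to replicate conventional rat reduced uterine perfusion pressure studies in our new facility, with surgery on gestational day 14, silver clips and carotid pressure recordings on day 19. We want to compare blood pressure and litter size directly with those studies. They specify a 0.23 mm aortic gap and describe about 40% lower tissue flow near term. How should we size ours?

**Best answer**

A percentage taken days after an intervention can conceal a much bigger initial effect. After gene deletion in mouse sperm precursors, for instance, deficient cells die and leave late samples looking little affected.

Here, 0.23 mm cuts distal aortic flow by about 85% on placement, and the milder tissue deficit later probably reflects compensation. That trips up anyone who uses the late percentage to select an immediate one. For an acute 35–40%, they should calibrate from about 0.43 mm.

Your target, however, is the conventional procedure itself. Its severe onset is part of what you are reproducing, and a wider clip might not give the same hypertension. Order 0.23 mm, follow the published surgery and day 19 measurements, and describe the restriction as severe.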